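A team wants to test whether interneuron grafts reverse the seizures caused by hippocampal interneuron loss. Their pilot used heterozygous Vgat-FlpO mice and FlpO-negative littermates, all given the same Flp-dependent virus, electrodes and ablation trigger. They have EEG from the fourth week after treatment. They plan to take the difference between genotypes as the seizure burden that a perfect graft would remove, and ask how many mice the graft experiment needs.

**1. Can the pilot difference set the sample size?**

No. Operated Vgat-FlpO heterozygotes can seize without ablation, sometimes about as often as mice ablated weeks earlier. The difference may therefore greatly overstate the burden from cell loss. Sample size scales with the inverse square of the effect, so half the effect needs about four times the mice.

**2. How should they obtain the right number?**

They should randomize identically operated carriers to ablation or control, including receptor-plus-saline and reporter-plus-trigger groups. After two weeks of recovery, they should record continuous video-EEG for at least one baseline week, through treatment, and for at least four more weeks. Each week's effect is the mean change in seizure frequency in ablated carriers minus that in control carriers. They should size the experiment using the weeks when grafts will be assessed.

**3. What remains uncertain?**

Evidence for the background is limited, so they must check its size and stability in their colony. If mice seize at baseline, ablation at most worsened epilepsy, and replacing the lost cells may leave seizures behind.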